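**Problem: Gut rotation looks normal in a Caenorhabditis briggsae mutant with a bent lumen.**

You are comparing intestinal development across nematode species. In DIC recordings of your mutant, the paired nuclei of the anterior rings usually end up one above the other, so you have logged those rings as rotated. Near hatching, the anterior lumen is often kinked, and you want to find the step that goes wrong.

**Likely cause:** The rings may never have turned. Nuclei can stack vertically inside cells that remain left and right. In C. elegans, this can disguise almost complete failure as a mild defect, and a kinked lumen supports a rotation problem.

**Remedy:** Score cell boundaries throughout, including in lines you had passed as normal.

1. Label intestinal membranes in one colour and all membranes in another.
2. Take confocal stacks about every eight minutes from before rotation, tracking the right cell so that reversed turns are recognisable.
3. Reslice across int2, int3 and int4. Draw the midline from the ventral neurons to the hypodermis between the dorsal muscle quadrants.
4. Accept rotation only if both boundaries have travelled the same way around the gut, leaving one cell dorsal and one ventral. Boundaries near the midline mean failure, wherever the nuclei sit.
5. Log direction separately, along with any second ring containing extra cells.

**Limits:** These criteria and the usual 395–440 minute window come from C. elegans. Establish timing, landmarks and normal direction in wild-type C. briggsae first.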